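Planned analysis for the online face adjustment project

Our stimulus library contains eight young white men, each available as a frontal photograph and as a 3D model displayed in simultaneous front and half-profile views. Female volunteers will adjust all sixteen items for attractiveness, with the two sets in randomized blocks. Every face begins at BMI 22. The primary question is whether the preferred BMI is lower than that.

Men's faces tend to be set roughly one and a half BMI units heavier in two-view 3D than in frontal photographs, far more than a change of raters usually produces. An overall mean could thus indicate slimming that belongs to photographs alone. We will calculate two means per volunteer, one per format, and test each format against 22. We will also average the paired differences, 3D minus photograph, with a confidence interval, because evidence for the offset's size is thin. We will claim a general preference for slimming only if both formats show it.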